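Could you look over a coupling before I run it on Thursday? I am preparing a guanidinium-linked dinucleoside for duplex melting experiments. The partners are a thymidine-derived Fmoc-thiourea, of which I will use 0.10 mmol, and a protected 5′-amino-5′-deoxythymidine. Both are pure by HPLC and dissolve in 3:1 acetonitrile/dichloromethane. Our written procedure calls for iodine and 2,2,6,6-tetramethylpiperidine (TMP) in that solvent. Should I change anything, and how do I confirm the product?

Run it with TMP as written. The base becomes a concern when the intended nucleophile is a secondary amine, such as a morpholino ring NH. TMP then competes for the carbodiimide despite its bulk, its adducts become the major side products, and a large excess of N-ethylmorpholine is the remedy. Your 5′-amino nucleoside is a primary amine, which is exactly the kind of partner for which the iodine/TMP procedure works.

Use the amounts below as starting points wherever your procedure is silent.

1. Dissolve 0.11 mmol of the amino nucleoside in 2–4 mL of dry 3:1 acetonitrile/dichloromethane. Both partners are soluble, so the solvent can stay. Keep it dry, because water converts the carbodiimide into a urea.
2. Measure out 0.12 mmol of iodine (30 mg), your procedure's usual charge of TMP and 0.10 mmol of thiourea.
3. Combine them with the amine in your established order. Iodine and base generate the carbodiimide, which the primary amine attacks.
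4. Stir at room temperature and take samples at 15, 30 and 60 minutes. Continue until the thiourea has been consumed.
5. Remove the solvent, extract with ethyl acetate and wash with aqueous thiosulfate to remove leftover iodine.
6. Concentrate the organic layer and purify by your normal chromatography.
7. Confirm the identity by mass spectrometry, since loss of starting material does not establish that the partners have joined. The neutral product mass is thiourea + amine − 33.99 Da.

If you see extra peaks, a species at thiourea − 15.98 Da is the urea and calls for drier reagents. One lying 222.07 Da below the product has lost Fmoc, so check the base charge and reaction time against the procedure. Remember to allow for the proton or sodium ion when reading the spectrum. Nothing about this pair calls for screening other bases before Thursday.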